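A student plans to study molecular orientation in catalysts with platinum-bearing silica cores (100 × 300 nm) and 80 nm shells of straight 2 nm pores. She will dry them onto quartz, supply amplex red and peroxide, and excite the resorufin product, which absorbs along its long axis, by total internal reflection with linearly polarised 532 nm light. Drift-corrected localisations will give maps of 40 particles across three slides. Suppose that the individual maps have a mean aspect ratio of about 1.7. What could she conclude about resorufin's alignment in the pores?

Polarised light preferentially excites molecules whose long axes lie along its electric field. If resorufin lines up with pores running outward from the core, some parts of the shell should give more detections than others, which could stretch the map.

However, the particles are already elongated. Adding an 80 nm shell to a 100 × 300 nm core gives a particle of 260 × 460 nm, with an aspect ratio of about 1.8. Randomly oriented molecules detected throughout that shell would therefore give a map close to the 1.7 observed. Drift correction and averaging 40 particles do not remove this, because every individual map carries its particle's shape.

To test alignment, she should image the same particles while rotating the in-plane polarisation relative to their long axes. Aligned molecules would make detections shift between the sides and the ends, whereas a pattern set by shape or uneven platinum would stay fixed to the particle.

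From the aspect ratio alone, she can conclude nothing about resorufin's alignment, since particle shape is enough to explain it.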